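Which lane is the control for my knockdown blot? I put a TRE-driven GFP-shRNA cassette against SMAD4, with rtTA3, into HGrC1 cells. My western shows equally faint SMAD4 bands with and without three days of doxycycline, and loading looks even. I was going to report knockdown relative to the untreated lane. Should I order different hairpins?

Best answer: First add lanes for parental cells and an identically selected nontargeting hairpin line. Your hairpin may be working in both existing lanes.

HGrC1 was immortalized using Tet-Off and still produces its activator, tTA. This binds the same operators as rtTA3, but does so when doxycycline is absent. Your hairpin has probably been expressed since delivery, with the drug only changing which activator drives it. Dividing one depleted lane by another would make even excellent knockdown look like none. Continuous Tet-vector expression is known in this line, but the consequences for your hairpin are an inference, which you can test as follows.

1. Read the line's derivation, noting each added regulator and the promoters controlling its immortalizing genes.
2. Put a Tet-responsive reporter without rtTA into parental cells. Strong output that falls with doxycycline points to tTA. Use parental cells for any tTA PCR as well, because primers may also recognize rtTA3.
3. Sample your line at 0, 24 and 48 hours with and without drug. Check GFP fluorescence and measure the cassette transcript. With ΔCt defined as cassette Ct minus reference Ct, induction is 2^(untreated ΔCt − treated ΔCt). A value near one with abundant transcript suggests continuous expression. With scarce transcript, investigate delivery or activation.
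4. Compare parental growth with and without doxycycline. If tTA drives the immortalizing genes, treatment could change proliferation regardless of SMAD4.
5. If tTA is active, decide whether chronic depletion answers your question. If so, compare several clones with identically selected GFP-only and nontargeting controls. For acute depletion, use transient siRNA transfection or a host without tTA.

Buying tetracycline-free serum will not help, since tTA is fully active in it. Label a lane uninduced only after showing that its cassette expression is a small fraction of the treated level.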